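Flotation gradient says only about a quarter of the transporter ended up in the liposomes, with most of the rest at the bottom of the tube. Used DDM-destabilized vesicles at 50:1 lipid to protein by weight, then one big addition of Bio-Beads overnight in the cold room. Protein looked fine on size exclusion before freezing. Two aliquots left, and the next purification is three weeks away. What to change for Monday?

My best bet is that the protein aggregated because the detergent came out too abruptly, so add the beads in stages. Freezing damage and poorly destabilized vesicles are the next suspects. Use one aliquot on Monday.

- Check the thawed protein first. Spin at 100,000 g for 20 minutes and run a little on size exclusion. A large loss or void peak implicates freezing, so use only the supernatant and reconstitute the next preparation fresh.
- Titrate spare liposomes, at about 4 mg/mL, with DDM while following turbidity at 540 nm. Aim just past the maximum, and allow an hour or more at room temperature, since DDM equilibrates slowly.
- Add protein at 100:1 and incubate for 30 minutes before adding beads.
- Add washed, wet Bio-Beads in four portions of about 20 to 40 mg/mL, leaving them for 30 minutes, an hour, overnight and two hours. Do the first at room temperature if the protein tolerates it.

Split the aliquot between this and a parallel trial with Triton X-100 destabilization, which often works better, and save the second for the winner. Compare them by small flotations, checking where the lipid runs, since leaky or protein-rich vesicles can float poorly.

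Assay the fraction that already floated, too. If it is active, a quarter may carry you through the three weeks.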